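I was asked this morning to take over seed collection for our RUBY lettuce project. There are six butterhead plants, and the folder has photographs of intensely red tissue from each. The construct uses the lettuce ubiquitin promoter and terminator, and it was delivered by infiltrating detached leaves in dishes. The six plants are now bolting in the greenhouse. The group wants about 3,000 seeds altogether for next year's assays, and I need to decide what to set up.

RUBY with that promoter makes me stop and check what is actually flowering. Stable transformants that are deep red all over can look excellent yet give only about 0–50 selfed seeds, apparently because their pollen fails. For those I would want wild-type donors in bloom from the first day.

Here, though, the construct went into leaves that had already been cut off. The pigment was made in dishes, and the plants in the greenhouse never received the DNA. They are ordinary butterheads missing a few leaves, so the photographs have no bearing on their fertility.

I will therefore let them self in the normal way. At roughly a thousand seeds or more apiece, six plants should cover the request comfortably. I will label and bag the flowering stalks, gather the heads as they ripen, and then dry, clean and count the seed. There is no reason to sow pollen donors or change the cassette. The packets will be marked as untransformed stock, so that nobody expects red seedlings from them.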